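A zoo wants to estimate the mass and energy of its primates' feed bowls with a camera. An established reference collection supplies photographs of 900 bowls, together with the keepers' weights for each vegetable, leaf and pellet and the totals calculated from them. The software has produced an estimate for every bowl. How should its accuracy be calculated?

Each reference equals Σwc, where w is an ingredient's weight and c its content per gram. A weight misrecorded by Δ shifts that reference by E = cΔ, so nutrients scarce in that ingredient barely move.

Let d be prediction minus reference, ordinarily with standard deviation s. If k of n references are grossly inflated, their residuals lie near −E. For small k/n, it follows that:

- Mean(d) falls by kE/n, mimicking underestimation.
- Mean absolute error, mean(|d|), rises by about kE/n.
- SD(d) becomes roughly sqrt(s² + kE²/n).

Suppose s is 30 g and one bowl is overstated by 6,000 g. Absolute error gains about 7 g, but SD(d) reaches about 200 g. The Bland–Altman limits, mean(d) ± 1.96 × SD(d), widen nearly sevenfold with the software unchanged.

Because E is squared, finding gross mistakes comes first. Before consulting predictions, screen for impossible totals, abnormal ingredient portions and sums that disagree. Examine those bowls' photographs, repair only independently evidenced mistakes, and recalculate all totals. Retain real large feeds and exclude irreparable records. Finally, report both metrics under original and repaired references, with a log of what changed.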